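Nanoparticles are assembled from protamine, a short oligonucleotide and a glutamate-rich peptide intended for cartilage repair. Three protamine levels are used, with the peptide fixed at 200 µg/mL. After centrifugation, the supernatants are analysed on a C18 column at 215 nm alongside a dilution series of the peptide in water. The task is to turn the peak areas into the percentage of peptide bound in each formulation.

The supernatants contain leftover protamine, whereas the standards contain none. Without it, an acidic peptide can partly remain in the instrument until the next injection, even with a stronger gradient.

Suppose standards deliver a fraction r of their peptide, so that area = k × r × concentration, where k is the detector response. A fully eluting supernatant gives area = k × C and is therefore read as C/r. For true fractional loading L:

Apparent loading = 1 − (1 − L)/r.

If r were 0.9, a true 40% would read as 33%. The error cancels when standards and samples share the same r, which added protamine is meant to achieve.

Therefore, mix 190 µL of every standard and particle-free supernatant with 10 µL of 1.5 mg/mL protamine. Calibrate on pre-spike concentrations and calculate loading (%) = 100 × (1 − free/applied).

This 75 µg/mL addition rests on qualitative experience with one peptide. Verify clear mixtures, resolved peaks, negligible peptide in a protamine-only blank after the highest spiked standard, and constant area up to the highest total protamine expected.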